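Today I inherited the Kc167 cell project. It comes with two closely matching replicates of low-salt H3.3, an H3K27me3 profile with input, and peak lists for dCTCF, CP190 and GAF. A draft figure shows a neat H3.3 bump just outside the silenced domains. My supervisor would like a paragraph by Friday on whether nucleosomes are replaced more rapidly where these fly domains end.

Ordinarily I would call the bump faster exchange, but at dCTCF boundaries that probably gets the sign wrong. New-histone labeling there tends to fall below the flanks despite high H3.3. Matching replicates only tell me that the bump is reproducible.

I will bin input-normalized H3K27me3 at 200 bp and compute T = (L − R)/√min(L, R), with L and R the flanking means, floored above zero. Candidates come from 4 kb flanks, thresholded against resampled bins, and each edge goes where |T(4 kb) × T(600 bp)| is greatest. After orienting edges and checking expression, I will split them by proteins within 1 kb, keeping non-boundary sites for comparison.

The deciding step is overlaying Kc167 CATCH-IT labeling and nucleosome density. Labeling at the bump versus its flanks gives the direction, provided it survives allowance for occupancy. Both signals should increase at GAF sites.

Without labeling, Friday's paragraph will report enrichment and add that existing labeling points to locally lower turnover at dCTCF boundaries, though only as an average in one line.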